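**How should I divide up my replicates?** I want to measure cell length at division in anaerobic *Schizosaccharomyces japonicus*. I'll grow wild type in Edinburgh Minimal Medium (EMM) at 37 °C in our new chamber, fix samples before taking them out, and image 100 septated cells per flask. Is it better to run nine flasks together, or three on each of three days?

**Best answer:** Air exposure during imaging is the obvious worry, but your cells will already be fixed. What concerns me is that every replicate shares one condition that you haven't tried locally. Repetition averages out chance, while a shared problem simply recurs.

For you, that condition is EMM without oxygen. This yeast needs no added sterols and can reach roughly aerobic rates in EMM at 37 °C, yet results vary between laboratories for unknown reasons. Matching the temperature is no guarantee. All nine flasks might yield stalled cells, whose lengths you'd report as those of steadily dividing ones.

Spend your first run on a pilot at 37 °C. Grow EMM and yeast extract with supplements (YES) cultures both in air and in the chamber. Start each chamber flask from an anaerobic preculture grown to the end of exponential phase in the same medium. Keep EMM if cell counts show sustained growth, and switch to YES if anaerobic EMM alone fails. Then run three flasks on each of three days, from independent precultures.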